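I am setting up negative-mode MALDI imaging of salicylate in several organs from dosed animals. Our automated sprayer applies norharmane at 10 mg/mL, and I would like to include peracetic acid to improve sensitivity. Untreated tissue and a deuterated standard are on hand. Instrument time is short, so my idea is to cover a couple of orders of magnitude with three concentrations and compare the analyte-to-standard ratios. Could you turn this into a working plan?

Spend your instrument time between 2 and 7 mM. This additive has little effect at 1 mM, helps near 5 mM and suppresses signal by 10 mM, so a broad survey can wrongly suggest that it never works.

First, place equal droplets of 1 mM salicylate on untreated sections of every organ, in triplicate, and let them dry. Coat them with plain matrix or matrix containing 2, 3.5, 5 or 7 mM peracetic acid, keeping the sprayer settings fixed. The neighbors matter because the window's width is poorly established.

Second, calculate gain as mean m/z 137.02 intensity with additive divided by mean intensity without it. Save the deuterated ratio for quantification, since both compounds brighten together and their ratio hides the improvement.

Third, view the crystals on each tissue with a polarizing microscope. Enhancement goes with a fine, uniform layer, and coarsening warns of excess. Accept a concentration with that fine layer and a gain larger than the replicate spread. If two perform alike, use the weaker.

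Before routine imaging, check blanks, fragment identity and analyte spreading.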